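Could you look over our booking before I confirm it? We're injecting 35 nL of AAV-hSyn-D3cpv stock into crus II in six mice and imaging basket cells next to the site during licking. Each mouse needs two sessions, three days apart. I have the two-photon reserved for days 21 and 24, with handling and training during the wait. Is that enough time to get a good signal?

Move both sessions much earlier. These cells are bright by days 3–4, but may remain usable only until about day 6, or day 12 with mannitol. By day 21 they may be dead.

Give 15% mannitol intraperitoneally, 30 mL/kg, 15 minutes before the virus, and take day 10 as your deadline. Subtracting your three-day gap makes day 7 the latest start, so book days 5 and 8. Handle the mice before surgery and allow three days of recovery. The evidence is thin, so first track axon beading and cell loss in a pilot.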